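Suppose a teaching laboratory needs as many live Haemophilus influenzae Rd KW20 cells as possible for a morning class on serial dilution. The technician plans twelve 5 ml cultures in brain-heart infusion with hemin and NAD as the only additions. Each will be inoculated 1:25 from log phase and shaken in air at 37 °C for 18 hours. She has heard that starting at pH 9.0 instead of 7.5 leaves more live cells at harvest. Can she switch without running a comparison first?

Yes. With this strain, broth and schedule, a culture begun at pH 9.0 contains about four times as many viable cells at harvest as one begun at pH 7.5. The customary neutral start therefore forfeits roughly three quarters of what she could have, and an acidic one forfeits more.

Rd KW20 grows from pH 9.0 and drives the pH down during the night. The benefit most likely comes from the added base countering acidic waste and sparing cells, though a delayed or extended growth phase could also explain it.

She can bring cooled, autoclaved broth to pH 9.0 with 1 M NaOH and pass it through a sterilizing filter. Hemin at 10 µg/ml and NAD at 2 µg/ml go in just before inoculation, because alkali breaks down NAD. Yield should be measured by plating, since dead cells also make broth cloudy.

A different strain, medium, inoculum, atmosphere or harvest time would call for a comparison first. Her plan involves none of these, so she should start all twelve cultures at pH 9.0.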